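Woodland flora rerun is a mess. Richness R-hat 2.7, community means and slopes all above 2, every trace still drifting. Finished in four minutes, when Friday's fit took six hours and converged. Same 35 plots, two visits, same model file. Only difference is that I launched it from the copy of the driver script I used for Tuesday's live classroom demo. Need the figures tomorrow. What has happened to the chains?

The demo script almost certainly still has the short run settings you used for class, so the chains stopped before they had settled. Four minutes against six hours is about a ninetieth of the computing, which fits every trace still drifting.

Compare it with Friday's driver, looking at n.iter, n.burnin, n.adapt and n.thin, including any demo switch or values written directly into the fitting call. The safest fix is to launch Friday's driver in a fresh R session, so that no classroom settings linger. Start it now, with a new output filename and computer sleep turned off, and have it call saveRDS() before any plotting.

If the run settings turn out to match, check two other things in the demo copy:

- It may subset the species or add fewer all-zero species, which would speed things up even with the same plots and visits. Compare the dimensions of the array actually passed to JAGS.
- It may skip covariate scaling or use different starting values. Either could spoil convergence, although neither would readily explain the speed alone.

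Going back to Friday's driver fixes those too. If you overwrote it, a saved jagsUI fit keeps its run settings in mcmc.info.

You may not need to rerun at all. If Friday's fit was saved and the data are unchanged, make tomorrow's figures from that, checking first that the short run didn't overwrite it. Otherwise, use the bad fit only to get the plotting code ready while the full one runs, then swap in the new results once the traces overlap and R-hat is back near 1.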